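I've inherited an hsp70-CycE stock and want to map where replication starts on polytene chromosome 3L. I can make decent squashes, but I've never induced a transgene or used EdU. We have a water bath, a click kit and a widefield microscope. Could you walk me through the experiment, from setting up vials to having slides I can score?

Induce S phase with heat, then catch its beginning with a short EdU pulse.

- Raise uncrowded vials at 18 °C and pick larvae about to pupate, whose natural S phases have largely ended.
- Submerge them in moist tubes, vented above water, at 35 °C for 30 minutes. The usual 37 °C delays and scatters entry, probably because transcription recovers unevenly. Include unshocked and shocked wild-type controls.
- Dissect after 70 to 90 minutes at room temperature, and incubate glands in 20 µM EdU in Grace's medium for 10 minutes. Stocks may differ, so first sample every ten minutes from 60 to 100.
- Fix immediately, squash as usual, freeze, flip off the coverslip and store in ethanol.
- Rehydrate, permeabilize in 0.5% Triton, click for 30 minutes in darkness, wash and mount with DAPI.

Score the earliest time when nearly all nuclei show discrete signals in interbands and puffs. These mark initiation zones. Exclude late patterns confined to thick bands and chromocenters. Photograph 3L under phase contrast before freezing to make band assignment easier.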